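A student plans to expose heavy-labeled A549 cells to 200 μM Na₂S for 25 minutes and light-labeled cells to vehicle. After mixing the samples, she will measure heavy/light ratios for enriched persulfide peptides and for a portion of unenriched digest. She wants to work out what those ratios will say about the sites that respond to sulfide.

Let B be a site's basal persulfide amount, D the change caused by treatment, and m the mixing ratio. Its measured ratio is R = m(B + D)/B.

Non-cysteine input peptides cannot be persulfidated, so their median ratio estimates m. Dividing gives R/m = 1 + D/B. The eluate median cannot substitute, because it contains any widespread response.

Since B alone permits identification, finding a peptide says nothing about D. Nor does adding sulfide ensure that D is positive. Sulfide cannot directly modify reduced thiols, and a short exposure can leave D near zero almost everywhere.

However, a failed enrichment can also give ratios near one. Separating these explanations requires a treatment expected to raise most sites. She should therefore pilot Na₂S beside 200 μM Na₂S₄ for 30 minutes, each against vehicle. Flat sulfide ratios with shifted polysulfide ratios support no detectable induction. Two flat distributions call for troubleshooting.

D must be measured in her own cells because laboratories disagree. In some cells, 1 to 24 hours with sulfide salts clearly raises total persulfidation, and why outcomes differ is untested.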